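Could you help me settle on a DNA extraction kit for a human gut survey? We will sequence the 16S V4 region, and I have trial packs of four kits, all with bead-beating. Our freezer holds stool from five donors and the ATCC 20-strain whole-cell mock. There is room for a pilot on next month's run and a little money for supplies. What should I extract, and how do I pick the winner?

Most people would extract that mock and buy whichever kit came nearest the label. However, your product can show around fivefold too much Bacillus with kits that work well on stool, pushing every other share down. The cause is unknown and the evidence is limited, so check your own lot.

Spend the money first on another supplier's whole-cell mock, preferably a gut-like one. Extract both mocks in duplicate with each kit, alongside blanks and unpooled portions from each donor. Sequence a matching DNA standard to expose errors after extraction.

Multiply each strain's cell fraction by its 16S copy number and rescale the products to total one. Compare observed genus shares with these expectations, regarding threefold agreement as reasonable for cells.

Then judge the mocks before the kits. When all four kits badly skew one mock in the same way but recover the other, report it without scoring it. Rank on Bray-Curtis dissimilarity for the usable mock, clean blanks and convenience. Finally, confirm that donors differ much more than kits do, remembering that kits can share a bias.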